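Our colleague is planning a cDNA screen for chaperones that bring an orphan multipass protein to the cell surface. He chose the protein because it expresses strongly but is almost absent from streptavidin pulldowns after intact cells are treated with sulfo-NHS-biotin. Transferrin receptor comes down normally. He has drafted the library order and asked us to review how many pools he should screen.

Hold the order until there is evidence of a delivery defect to rescue. The reagent needs accessible extracellular amines, so the protein could already be at the surface and escape detection. Transferrin receptor only shows that the chemistry works on transferrin receptor.

He should model his exact construct and look for outer lysines that are exposed, clear of the bilayer and free of salt bridges. He also needs a known surface-localized version to label much more strongly than an ER-retained one.

If either requirement is unmet, he should image an mCherry fusion with EGFP-CAAX, alongside targeted and retained controls. In confocal sections chosen blind and thresholded consistently, the score is the share of above-threshold EGFP intensity lying in mCherry-positive pixels. He should average across independent transfections, then verify with plasma membrane blots normalized to Na/K-ATPase and checked for ER contamination.

If both readouts resemble the retained control, the screen has a purpose, although it needs a validated readout. If both resemble the targeted control, there may be nothing to rescue.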